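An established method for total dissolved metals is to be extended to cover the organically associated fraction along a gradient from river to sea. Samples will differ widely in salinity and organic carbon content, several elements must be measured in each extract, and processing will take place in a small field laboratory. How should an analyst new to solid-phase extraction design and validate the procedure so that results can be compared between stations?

Fix one protocol and validate it across the gradient, because the extracted fraction is operationally defined.

- Filter at 0.2 µm under a clean hood, using acid-cleaned equipment.
- Start with precleaned, methanol-conditioned 1 g PPL cartridges, loading about 10 mL/min and under 10 mg carbon.
- For multielement yield, load at pH 2. In river water, better ligand retention outweighs dissociation, though copper and nickel can lose this advantage by mid-salinity. For intact complexes, also extract at natural pH.
- Rinse away salt with 0.01 M HCl (ultrapure water for natural pH) and freeze the cartridges. Back home, elute with methanol, evaporate and digest.
- Beforehand, test river, mid-salinity and sea water in triplicate at both pH values for blanks, breakthrough and each element's mass balance, aiming to account for 85 to 115%.
- Vary salinity and pH at constant organic matter to reveal bias, and run ligand-free metal solutions to check inorganic retention.

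Report loading pH, carbon recovery and total dissolved metals for every station, with field blanks each batch.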